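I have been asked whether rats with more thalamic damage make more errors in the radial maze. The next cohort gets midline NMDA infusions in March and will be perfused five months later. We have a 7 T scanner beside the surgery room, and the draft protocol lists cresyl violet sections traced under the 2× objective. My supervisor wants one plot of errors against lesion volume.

That plot needs trustworthy volumes. Cresyl violet stains glia too, so low-power tracing would miss about half the damage, and more after five months. I'll outline the neuron-free zone on NeuN sections and multiply summed area by section spacing.

To catch failures, I'll take T2 images one hour after infusion, when successful lesions show their largest bright region and vehicle shows almost nothing. That oedema averages five times the final lesion, with wide scatter, so it stays off my plot. Other labs report mixed results, so I'll first compare scans and both stains in pilot rats.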